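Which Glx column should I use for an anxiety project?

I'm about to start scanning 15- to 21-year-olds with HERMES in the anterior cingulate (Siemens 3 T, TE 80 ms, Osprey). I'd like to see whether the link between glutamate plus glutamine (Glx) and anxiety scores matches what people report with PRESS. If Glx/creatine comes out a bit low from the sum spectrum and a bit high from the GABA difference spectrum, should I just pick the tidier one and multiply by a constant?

Best answer: No, add a PRESS scan. With your age group and setup, neither HERMES estimate reliably puts people in the same order as short-echo-time PRESS. Multiplying moves the average but leaves everyone in their place, so an anxiety correlation from HERMES still couldn't be assumed to hold for PRESS.

Picking the tidier spectrum won't rescue it. Both are built from all the same data, sum Glx correlates with linewidth, and the difference spectrum doesn't agree consistently better.

Use the same voxel, TE 35 ms, and 64 averages at a TR of 2 seconds. That costs roughly two minutes, plus setup and a water reference.

Experience does vary between labs, so test yours. Once you have people with both scans, compute Spearman's rho for sum versus PRESS and for difference versus PRESS, with confidence intervals. A convincingly strong result would let you use that estimate for ranking, though not for absolute values. Until then, call HERMES Glx exploratory and keep it separate. Preregister PRESS Glx as your primary measure for the anxiety analysis.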